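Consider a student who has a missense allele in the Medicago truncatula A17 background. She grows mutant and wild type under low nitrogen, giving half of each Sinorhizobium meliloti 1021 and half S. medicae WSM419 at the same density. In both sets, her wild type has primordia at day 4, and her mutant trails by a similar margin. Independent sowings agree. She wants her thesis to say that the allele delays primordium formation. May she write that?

She may. We hesitate over such a claim when it rests on one suboptimal bacterial partner, because that pairing can make a weak allele seem to fail early while the controls look fine. But look at what went into her pots. Half received WSM419, which is highly compatible with A17, and the lag was just as clear there. A poor match therefore does not explain it. She should compare mutant and wild-type counts within each strain as usual, name both strains, and conclude that the allele delays primordium formation under her conditions.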